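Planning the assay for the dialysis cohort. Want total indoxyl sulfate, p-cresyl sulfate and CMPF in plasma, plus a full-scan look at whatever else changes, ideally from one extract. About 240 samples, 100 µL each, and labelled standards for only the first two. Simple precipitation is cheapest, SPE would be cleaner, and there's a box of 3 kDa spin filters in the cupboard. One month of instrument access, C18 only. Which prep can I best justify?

Protein precipitation is the easiest to justify. All three targets are strongly albumin bound, and organic solvent largely releases them while keeping broad coverage for the full scan. The spin filters would give you the free fraction, with hardly any CMPF, and SPE would cost development time and lose some of your unknowns.

1. Mix 25 µL of plasma with both labelled standards and let them equilibrate, so they track losses to the pellet. Vortex in 2.8 µL of 10% formic acid (1% final), then add 110 µL of cold acetonitrile. Acidifying first can strengthen and steady signals, possibly by freeing bound metabolites. That leaves enough plasma for repeats.
2. Vortex, chill for 30 minutes at −20 °C and spin at 15,000 g for 10 minutes.
3. Split the supernatant. Dilute one portion about 20-fold with water for the targets, which can saturate the detector in dialysis samples. Dry the other and reconstitute in 10% methanol for the full scan.
4. Run a water/acetonitrile gradient with 0.1% formic acid on the C18, using negative mode for the targets (m/z 212, 187 and 239, respectively). Add a positive full scan if time allows.
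5. Calibrate in stripped plasma or 4% fatty acid free albumin, checking the blank for endogenous CMPF. Start with about 1 to 400 µM and adjust after a few patient samples.
6. Run randomised batches of about 60, keeping each patient's samples together, with three QC levels and a pooled QC every ten injections.

CMPF is the weak point, because it elutes later than the sulfates and their labels won't correct its suppression. Buy deuterated CMPF if it can arrive in time. Otherwise, use matrix-matched calibration and check spike recovery and dilution linearity in at least six patient plasmas, aiming for within 15%. If that fails, dilute further or report it as semiquantitative.

The acid may not help these particular targets and can hydrolyse sulfates, so keep contact short, cold and consistent. Extract five pool replicates with and without it, and keep it only if signal and CVs improve and all three targets are preserved. Then treat every sample, calibrator, blank and QC alike.

Allow week one for validation, two weeks for samples and the last for repeats. If phospholipids cause drift, try a phospholipid removal plate, rechecking CMPF recovery. SPE only earns its place if interference persists and the targets matter more than the full scan.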